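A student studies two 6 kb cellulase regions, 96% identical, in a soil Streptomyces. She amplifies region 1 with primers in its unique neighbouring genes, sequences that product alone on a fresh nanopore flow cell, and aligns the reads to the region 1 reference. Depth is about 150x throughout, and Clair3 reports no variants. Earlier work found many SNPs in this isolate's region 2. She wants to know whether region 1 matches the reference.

**Question 1. When can a well-covered duplicated gene hide real SNPs from a caller?**

This can happen when long, variant-dense copies exchange reads during alignment, diluting the true alleles.

**Question 2. Could region 2 have that effect here?**

No. Region 1 was amplified from its unique neighbours and sequenced alone, so the reads already come from one copy and have only one place to align.

**Question 3. What should she conclude?**

She should accept the result as usual and report that region 1 matches the reference between the primers.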